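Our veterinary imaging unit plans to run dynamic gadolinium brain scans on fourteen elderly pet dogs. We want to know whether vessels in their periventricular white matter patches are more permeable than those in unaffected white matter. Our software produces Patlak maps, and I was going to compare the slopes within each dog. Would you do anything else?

Yes, because those slopes combine permeability with vessel surface. In older humans they often rise with plasma volume (vp), although labs' findings conflict, so check the directions in your dogs.

Sample unaffected tissue at similar depth. Fit the same within-dog model with and without vp, and present both contrasts alongside vp itself. Neither establishes permeability: wider vessels carry more plasma per unit surface, so adjustment does not remove surface and could obscure real wall changes. Without a separate surface measurement, report steeper slopes as greater leakage per unit of tissue.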